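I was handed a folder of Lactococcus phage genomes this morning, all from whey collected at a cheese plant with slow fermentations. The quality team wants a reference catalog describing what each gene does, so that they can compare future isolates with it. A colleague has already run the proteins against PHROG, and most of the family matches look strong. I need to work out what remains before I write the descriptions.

Above all, I need to test the named proteins against structures and neighboring genes. Strong matches only tell me which families I have. If a family was misnamed, all my isolates will agree on the wrong answer.

I keep thinking of phrog_800, a "terminase small subunit" in the September 2021 release. In Kuttervirus it is probably a deoxynucleoside kinase, since it matches those structures, has nucleotide metabolism neighbors and lies well away from the regular terminase pair. That is a computational inference, and I can't assume my dairy phages have any similar error.

So I'll mark roles that occur twice when I'd expect one, then send every profile through pdb70. I'll read hits above 80% probability and below an E-value of 1e-3, watching for matches limited to a small domain. Where fold and neighborhood point to the same new function, I'll rename the gene and log the old label, release and grounds. Mixed evidence gets "uncertain", and strange placement alone changes nothing. Last, I'll check that related phages share the arrangement and that I haven't left an essential job unfilled.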